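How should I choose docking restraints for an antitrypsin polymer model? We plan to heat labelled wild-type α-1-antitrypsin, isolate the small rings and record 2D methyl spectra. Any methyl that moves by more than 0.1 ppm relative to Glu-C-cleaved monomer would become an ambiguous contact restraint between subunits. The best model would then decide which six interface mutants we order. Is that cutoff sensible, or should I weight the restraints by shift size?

Change the monomer before worrying about the cutoff. Glu-C-cleaved antitrypsin differs from these polymers by up to a few tenths of a ppm in two clusters around the base of sheet A. Your docking would turn those clusters into an interface, and weighting by size would only strengthen it.

The differences come from where the monomer is cut. Glu-C opens the reactive loop at P5–P4, so the inserted strand lacks four residues. Their absence probably causes the shifts, although the relocated chain end may play a part. Chymotrypsin cuts at P1–P1′, and its product overlays small heat-induced polymers almost perfectly.

Here is what to do.

1. Mix bovine chymotrypsin and labelled antitrypsin at a 1:1.5 molar ratio, for example 200 nmol of enzyme with 300 nmol of antitrypsin. Incubate overnight at 37 °C.
2. Quench with protease inhibitors. Some antitrypsin will be tied up as covalent complex, so start generously. The yield is uncertain, but you can recover enough for a 2D spectrum.
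3. Separate the cleaved monomer from complex and uncleaved protein by anion exchange in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient.
4. Exchange monomer and rings into the same buffer and record both at 328 K.
5. If you lack assignments, obtain them on the Glu-C product, which works at 321 K without deuteration. Transfer them between spectra recorded under matched conditions, beginning with peaks within 0.05 ppm in ¹H.
6. Calculate every shift difference against the chymotrypsin product.

Inspecting crystal structures is no substitute, because the affected residues occupy very similar positions in both cleaved forms.

Expect your restraint list to shrink sharply, perhaps to the point where shifts alone cannot guide docking. Build the model and order mutants only from differences that remain against the chymotrypsin reference.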